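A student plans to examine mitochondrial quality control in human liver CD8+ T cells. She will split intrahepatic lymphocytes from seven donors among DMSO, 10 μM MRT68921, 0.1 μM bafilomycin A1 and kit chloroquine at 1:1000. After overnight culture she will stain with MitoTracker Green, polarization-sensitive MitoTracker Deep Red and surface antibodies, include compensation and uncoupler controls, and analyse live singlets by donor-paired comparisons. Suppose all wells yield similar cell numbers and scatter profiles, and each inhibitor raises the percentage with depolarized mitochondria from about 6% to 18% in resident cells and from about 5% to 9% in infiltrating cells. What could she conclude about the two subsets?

Let's start with what the dyes report. Green roughly tracks mitochondrial mass and Deep Red tracks potential, so we are counting cells that have mitochondria but hold little charge across them. If neither subset relied on autophagy, and the drugs were otherwise harmless, we would stay near 6% and 5%.

Could dying cells give us the rise instead? Apoptosis does depolarize mitochondria, and early apoptotic cells pass a viability gate. But it would have to affect an extra 12% of resident cells under each drug, with hardly any progressing overnight to shrinkage or loss. With similar counts and scatter, a small contribution is more plausible than a dominant one.

Could the drugs disturb potential directly? Any one might, but we are blocking ULK1/2, inhibiting the lysosomal proton pump and adding a weak base. Unrelated side effects are unlikely to give matching rises in the same subset, whereas their shared effect on autophagy predicts this.

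So we have a 12-point rise in resident cells against 4 points in infiltrating cells. If that difference holds across donors, she can conclude that resident cells depend more on ongoing autophagy to keep their mitochondria polarized. This fits greater mitophagic turnover, although she has not measured that rate directly.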